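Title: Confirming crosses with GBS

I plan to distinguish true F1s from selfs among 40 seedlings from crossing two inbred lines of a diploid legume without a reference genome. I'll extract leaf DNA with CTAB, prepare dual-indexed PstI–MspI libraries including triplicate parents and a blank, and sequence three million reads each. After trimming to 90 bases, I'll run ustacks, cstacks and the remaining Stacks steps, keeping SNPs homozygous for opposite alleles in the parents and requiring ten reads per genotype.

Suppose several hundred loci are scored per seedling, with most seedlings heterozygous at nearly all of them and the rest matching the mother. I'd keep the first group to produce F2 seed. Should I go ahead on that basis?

With inbred parents fixed for opposite alleles, we expect a true F1 to be heterozygous throughout and a self to match its mother. The question is whether anything in these plants or libraries could imitate that split.

Without a reference, Stacks groups reads by similarity and treats each group as one locus. Legume genomes often carry repeats and old duplications, so merged paralogues could look heterozygous. However, those would generally look heterozygous in the parents too, and our filter removes them. Any survivors could hardly make hundreds of loci heterozygous in some seedlings while leaving their siblings purely maternal.

We also need both alleles to reach the sequencer. PstI is sensitive to methylation, and restriction sites can differ between lines, but we only keep loci recovered from both parents. At ten reads, the chance of missing one allele under even sampling is roughly one in 500. Amplification bias will raise that, but dropout makes hybrids look homozygous at scattered loci and would not turn selfs into hybrids. Trimming to 90 bases also gives ustacks the uniform read lengths it handles best.

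Could paternal DNA contaminate a self? It would have to contribute a substantial share of reads at nearly every marker. Trace carryover or index hopping is unlikely to do that, particularly with dual indexing, and the blank provides a check. Maternal seed tissue is not a concern because we sample leaves. Pollen from an unrelated line would generally supply the expected paternal allele at only some markers, giving an intermediate pattern that we do not see.

I would go ahead as planned and keep the heterozygous group for F2 seed. Two clean classes across several hundred loci make me very confident that these are true F1s and the rest are most likely selfs, with little risk of misclassification.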